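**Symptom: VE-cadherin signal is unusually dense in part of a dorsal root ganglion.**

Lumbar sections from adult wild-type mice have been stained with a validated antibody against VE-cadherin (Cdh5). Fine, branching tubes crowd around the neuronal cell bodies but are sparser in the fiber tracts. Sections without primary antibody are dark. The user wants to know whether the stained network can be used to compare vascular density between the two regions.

**Assessment:** The network can be read as vessels. The regions containing neuronal cell bodies normally have a richer capillary supply than the fiber tracts.

Cdh5-based labeling does mislead in this tissue when it comes from constitutive Cdh5-Cre (JAX 033055) and a Rosa26 lox-stop-lox reporter. That combination can mark nearly every dorsal root and nodose ganglion neuron, so fluorescent area overstates vascular area. The suspected cause is a short period of embryonic promoter activity, which leaves the reporter on for life.

These animals are wild type, and the antibody detects protein present when the tissue was collected. No recombinase has recorded earlier expression, so there is no reason to count recombined neurons or breed a second driver.

**Action:**

1. Outline the cell body regions and fiber tracts, leaving out folds and torn edges.
2. Apply the same background correction and segmentation settings throughout.
3. Divide the area of the stained vessel profiles by the area of each region.
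4. Average the sections from each mouse, and compare the two regions as paired measurements.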